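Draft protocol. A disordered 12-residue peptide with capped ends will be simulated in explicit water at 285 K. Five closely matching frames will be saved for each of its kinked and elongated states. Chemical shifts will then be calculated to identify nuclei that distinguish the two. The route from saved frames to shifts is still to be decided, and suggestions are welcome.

Comments. With so small a sample, anything that varies randomly between frames competes with the effect you want, while an error common to all frames cancels. Solvent positions vary in just this way. Passed into DFT, they can mask most differences between states and make informative nuclei appear unresponsive. This doesn't hold in every lab's hands, so include a check.

1. Relax each frame with PM7 in its frozen first shell, then delete the waters.
2. Run UCBShift-X, SPARTA+ and PPM, whose separation can equal or exceed that of DFT.
3. Calculate GIAO shieldings in COSMO alone (ε = 78.4), accepting underestimated amide proton shifts.
4. Score every nucleus, whatever its type, as S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the within-state standard deviation. Require S > 3.29.
5. Repeat several residues with waters retained, and stay with the continuum if their added scatter lowers S.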